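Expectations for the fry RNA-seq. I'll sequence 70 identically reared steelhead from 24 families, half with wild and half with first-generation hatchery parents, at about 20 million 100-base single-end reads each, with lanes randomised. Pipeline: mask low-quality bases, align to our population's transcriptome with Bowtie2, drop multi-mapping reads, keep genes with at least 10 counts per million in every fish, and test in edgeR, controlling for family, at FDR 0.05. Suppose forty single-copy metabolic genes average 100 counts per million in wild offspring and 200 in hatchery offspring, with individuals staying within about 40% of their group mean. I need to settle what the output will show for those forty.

The count filter could remove real differences, because requiring 10 counts per million in every fish discards weakly expressed genes and those switched off in one group. Here, however, wild fish span about 60 to 140 counts per million and hatchery fish about 120 to 280. The lowest value is six times the threshold and represents roughly 1,200 reads at full depth, or still many hundreds after alignment losses. Filtering also changes the set of genes entering the multiple-testing correction, but a twofold difference with this little scatter, across 12 families per group, should survive even a Bonferroni correction.

Masking and discarding multi-mapped reads also remove some genuine signal, particularly among the duplicated genes of salmonids. These forty are single-copy, so paralogues are not a concern, and with one reference sequence per gene their isoforms will not compete for reads. Losses would have to exceed about 80% to threaten the filter, or differ greatly between groups to distort the ratio. Neither is likely with randomised lanes and a reference from the same population.

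The family adjustment needs the right form, because each family belongs to only one parental type. Entering family and origin as ordinary fixed factors would make edgeR stop with a design-matrix error. Summing siblings' counts and comparing 12 families with 12 handles the nesting and leaves ample power for this effect.

The output should show all forty genes, or very nearly all, retained and significantly higher in hatchery offspring, with log2 fold changes near +1 and adjusted P values far below 0.05. Their combined increase is only about 0.4% of the library, so normalisation will not appreciably shrink it.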